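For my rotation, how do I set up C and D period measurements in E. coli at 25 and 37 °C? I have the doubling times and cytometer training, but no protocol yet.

Get C+D from runout cytometry and C from qPCR. Grow three cultures per temperature for ten generations, keeping OD600 below 0.2.

Freeze an untreated pellet, then add rifampicin (150 µg/mL) and cephalexin (10 µg/mL) to the remainder. Shake for four hours at 37 °C or about eight at 25 °C, extending if peaks smear. Fix in 70% ethanol, wash, treat with RNase and stain with 1 µM SYTOX Green. Chromosome counts give origins per cell, calibrated against slow-growing cells with one and two chromosomes.

Measure the pellet's oriC/terminus ratio by qPCR, normalising to completed runout DNA, where it is one.

With doubling time τ, C = τ × log2(ratio), and D = τ × log2(mean origins per cell) − C. Expect roughly 40 and 20 minutes during fast growth at 37 °C, and longer at 25 °C.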